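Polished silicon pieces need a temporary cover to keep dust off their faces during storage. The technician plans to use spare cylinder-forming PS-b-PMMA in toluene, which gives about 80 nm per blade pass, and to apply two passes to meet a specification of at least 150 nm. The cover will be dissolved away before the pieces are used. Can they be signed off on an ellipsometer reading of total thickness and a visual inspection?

**Applying and accepting a temporary cover**

Yes, the usual checks are enough. The number of passes matters when a job depends on which way this polymer's cylinders point. On a neutral substrate, two 80 nm blade coats anneal into vertical PMMA cylinders, whereas one 160 nm coat anneals into randomly oriented ones. Someone making a pore template would therefore have to specify the coat count as well as the thickness. This cover only has to sit on the silicon until it is washed off, and domain orientation plays no part in that.

1. Clean and dry the pieces, and filter the solution. Particles drag under the blade and leave uncovered streaks.
2. Apply the first coat and let it dry, so that the next pass does not simply push wet solution around.
3. Apply the second coat without letting solution stand on the surface. Toluene can redissolve the polymer underneath, so two passes may deposit less than twice as much as one.
4. Dry the film and measure its total thickness at the center and near both ends of the stroke. Blade coatings can vary along their length, and the thinnest region must meet the specification.
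5. Inspect the surface under a bright lamp for pinholes and bare edges. The ellipsometer samples only small spots and can miss these.
6. Recoat any thin or patchy piece and check it again. An extra pass is acceptable because only coverage and thickness are required.
7. Rinse one spare piece in fresh toluene to confirm that the cover comes off cleanly enough for the later work.

There is no need to anneal comparison films or examine cross-sections. Sign off every piece with a continuous cover at least 150 nm thick, and put it into storage.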